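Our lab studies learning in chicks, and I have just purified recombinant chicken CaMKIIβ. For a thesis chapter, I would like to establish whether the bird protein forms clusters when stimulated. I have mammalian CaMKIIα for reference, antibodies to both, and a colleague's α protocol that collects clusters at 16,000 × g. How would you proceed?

A quick run of that protocol could wrongly tell you that chicken β cannot cluster. Clusters of β tend to stay suspended at 16,000 × g, probably being smaller or looser, even when α pellets well.

Clear your stock first (100,000 × g, 45 min, 4 °C). Stimulate 0.5 µM kinase for 5 min at room temperature in low-salt pH 6.4 buffer with 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2. Keep resting samples at pH 7.4 with EGTA, omitting calcium, calmodulin and ADP.

Most importantly, spin equal volumes at **100,000 × g for 30 min at 4 °C**. Report pellet/(pellet + supernatant) for both conditions, and their ratio. The resting sample reveals how much free enzyme sediments. If that is most of it, recheck your stock and spin more briefly.

These conditions may need adjusting for chicken protein, so run 16,000 × g alongside, with α as your positive control. Anticipate a weaker response from β. An increase seen only at high speed suggests slowly sedimenting clusters.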